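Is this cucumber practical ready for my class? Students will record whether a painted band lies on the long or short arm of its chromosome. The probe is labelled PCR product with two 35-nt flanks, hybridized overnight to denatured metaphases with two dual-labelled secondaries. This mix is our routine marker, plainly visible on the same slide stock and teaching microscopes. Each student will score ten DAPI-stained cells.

Best answer: You have a reagent whose two strands both bind, with labels for only half their sites. Complementary strands present different sequences, so some potential signal goes unused. When a sparse paint is hard to see, that matters, and one denatures four secondaries with the probe, both flanks and both reverse complements, lifting the ceiling from three dyes per strand to five.

Your band is presumably dimmer than it could be. To change an answer, though, the shortfall would have to hide the band or enter a measurement of its brightness or extent. It is already plainly visible under the class's conditions, and the students record only its arm. Extra dye cannot move it across the centromere. Run the practical as written, with your two secondaries.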